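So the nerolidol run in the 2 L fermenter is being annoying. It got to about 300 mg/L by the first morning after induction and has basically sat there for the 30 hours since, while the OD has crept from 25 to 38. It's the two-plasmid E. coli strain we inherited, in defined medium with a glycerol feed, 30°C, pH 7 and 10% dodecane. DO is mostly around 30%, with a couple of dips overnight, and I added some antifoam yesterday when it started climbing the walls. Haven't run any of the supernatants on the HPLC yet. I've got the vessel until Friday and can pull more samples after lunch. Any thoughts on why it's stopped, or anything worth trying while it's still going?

My best bet is that the cells have lost production, through plasmid loss or pathway mutation, and non-producers are supplying the extra OD. First, though, rule out a sampling problem, because antifoam and rising biomass can trap nerolidol in an emulsion.

After lunch, I'd check these, with the HPLC first in the queue:

- Run the stored supernatants and a fresh one for glycerol, acetate and mevalonate. If glycerol is accumulating or acetate exceeds about 3 g/L, halve the feed until they fall. Mevalonate building up suggests a block in the lower pathway or synthase, while none suggests weak supply.
- Extract well-mixed whole broth with ethyl acetate and compare it with the overlay result, both per litre of culture. If the total is much higher, the product was hiding. Check how much dodecane remains too, and top up to 10% if needed, allowing for the dilution.
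- Plate dilutions on no antibiotic, each antibiotic alone and both. Far fewer colonies on selection tomorrow means plasmid loss, although equal counts don't exclude mutation.
- Check ammonium and phosphate if you can, especially if you're controlling pH with NaOH. If nitrogen is low, add about 2 g/L ammonium sulfate. A further 0.5 g/L magnesium sulfate heptahydrate and a dose of trace elements are also reasonable.

The most useful side experiment is to resuspend washed cells at about OD 5 in fresh medium with inducer and dodecane, with and without 10 mM mevalonate. Production in both by tomorrow implicates the vessel conditions, production only with mevalonate implicates the upper pathway, and none in either points downstream.

Brief DO dips are unlikely to explain a 30-hour stall, though they can encourage acetate. If the titre is still flat a day after any corrections, harvest and freeze some cells, since more inducer won't rescue non-producers. Next time, use fresh transformants, a short seed train with both antibiotics, and less inducer, and add glucose to the seed if the promoters are lac-based.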